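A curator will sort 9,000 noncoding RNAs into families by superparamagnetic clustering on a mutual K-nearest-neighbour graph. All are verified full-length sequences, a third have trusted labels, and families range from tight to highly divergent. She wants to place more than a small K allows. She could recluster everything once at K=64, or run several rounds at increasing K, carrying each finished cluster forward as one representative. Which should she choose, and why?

Model answer. The usual fear is that a generous K will admit fragments, but every sequence here is verified as full length.

What matters more is that the first option reopens every decision in order to settle the few that remain. When a linking rule is relaxed throughout a dataset, items already grouped receive new links as well. Their assignments can worsen, probably because neighbouring groups become less distinct.

Here the tight RNA families would bear that risk for the benefit of the divergent ones. The curator could lose correct assignments and then conclude that divergent RNAs cannot be classified. This is a suspicion for RNA, since the evidence comes from proteins. There, previously clustered sequences can supply most of the errors added by a large K, even though newcomers are mostly placed correctly.

She should therefore prefer the rounds. She should cluster at K=2, freeze the clusters that melt without subdividing, and represent each by its most central member. Representatives and unassigned RNAs then go forward through K=6, 20 and 64, with earlier assignments held fixed. Because freezing also preserves mistakes, she should compare coverage and error with fixed-K runs, scoring the labelled RNAs as shared, gained or lost. If the suspicion is right, the shared RNAs should deteriorate at fixed K=64 and fare better under staging.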